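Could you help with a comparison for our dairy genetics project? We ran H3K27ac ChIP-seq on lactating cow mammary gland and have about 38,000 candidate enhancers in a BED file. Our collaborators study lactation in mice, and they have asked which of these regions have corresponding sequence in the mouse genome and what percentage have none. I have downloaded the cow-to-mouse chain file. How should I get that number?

Use two alignments, because even permissive liftOver misses regions that an independently built alignment finds. Run liftOver with minMatch=0.1. Then, on matching assemblies, query every enhancer against Ensembl's mammalian EPO alignment, accepting any with at least one base aligned to a mouse base. Count an enhancer as non-alignable only when both fail.

Take the union even if the mapping rates match, since each source can miss different regions. The non-alignable group might shrink by half, but evidence for that size is thin, so tabulate your own enhancers as placed by both, each alone, or neither.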